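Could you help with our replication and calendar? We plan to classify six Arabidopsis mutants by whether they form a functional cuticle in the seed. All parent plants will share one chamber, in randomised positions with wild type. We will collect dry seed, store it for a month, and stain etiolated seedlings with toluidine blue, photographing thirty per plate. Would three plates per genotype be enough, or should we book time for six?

Differences in parental growing conditions often spoil seed comparisons, but your shared, randomised chamber deals with that.

Before counting plates, notice that you would be inferring an earlier condition from a later one. If the material can change in the meantime, each replicate carries the same change, and repetition only makes the mistaken inference look more secure.

In your case, the change comes with germination. A genotype whose embryos stain normally can still yield leaky seedlings, perhaps because fast growth overtaxes a fragile cuticle. Six plates could agree perfectly and still put a mutant on your list of embryonic defects by mistake.

Move the main experiment forward to when the siliques are green, and put your replication into dissected embryos from several parent plants. First book a wild-type staining series to find the age at which embryos fill the seed, have not begun drying, and mostly resist the dye. Resistance starts only around mid torpedo, well after the surface looks complete, and continues to improve. Then tag newly opened flowers, harvest all genotypes in parallel, and check that their stages match. Use 0.05% toluidine blue with 0.4% Tween 20 for one minute, followed by five rinses. Allow time for dozens of undamaged embryos per genotype, because a real defect may show in only about half. Three seedling plates can follow as supporting evidence.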